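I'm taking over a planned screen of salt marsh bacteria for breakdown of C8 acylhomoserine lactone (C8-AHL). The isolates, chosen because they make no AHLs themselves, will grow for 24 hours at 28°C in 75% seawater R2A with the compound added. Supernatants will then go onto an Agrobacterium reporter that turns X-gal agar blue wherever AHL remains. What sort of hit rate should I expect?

The familiar objection is that an isolate's own signals could mask degradation, but these isolates make none.

What bothers me more is that a hit is defined by nothing happening on the plate, after the substrate has sat in broth all day. In any test built that way, a liquid that spoils the substrate or muffles the detector will pass for an active organism. If my R2A prevents the blue colour, I could approach 100% hits and spend months pursuing bacteria that do nothing.

I have a specific reason to wonder. With C6-AHL at 10 μM and the Chromobacterium reporter CV026, seawater R2A and casamino acids media can extinguish the response without a single cell. Since the cause is unknown, I can't say whether it extends to a longer chain and a different reporter. It is only a suspicion, but I can't forecast a meaningful rate until I've checked.

I'll first incubate my working concentration of C8-AHL in sterile medium and in phosphate-buffered saline (PBS) for the full 24 hours, then compare both with a fresh standard. If the medium preserves a strong blue zone, the plan can stand. If only PBS does, I'll grow the isolates in R2A, pellet 0.5 mL, wash once, and resuspend in 0.5 mL of PBS with the AHL, carrying an incubated cell-free control onto every plate.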